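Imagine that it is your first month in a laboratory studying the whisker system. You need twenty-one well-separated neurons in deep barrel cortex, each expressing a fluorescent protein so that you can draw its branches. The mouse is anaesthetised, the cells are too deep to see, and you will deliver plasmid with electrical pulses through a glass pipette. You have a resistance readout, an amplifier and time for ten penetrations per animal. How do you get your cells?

Your biggest decision comes before you touch the mouse. You will be tempted to fill the pipette with saline or ACSF, because the tip stays outside the cell. Do that, and you may detect cells all day and label none. Perhaps sodium harms the permeabilised neuron, although that explanation is untested.

So make internal solution. You need 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add plasmid at 50–300 ng/µl, include a fluorescent dye to reveal clogs, and filter it.

Now take a 4–12 MΩ pipette in at about 150 mbar, easing to 15 mbar at depth. Creep forward at 2 µm per second. When successive steps bring resistance 8–10% above baseline, stop. Release the pressure, and do not suck. If resistance climbs further, good. If it plunges, clear the tip and search again.

Is it a neuron? Listen for a minute or two. If it is quiet, give single pulses of 10–200 nA lasting 2–5 ms, and move on if it never spikes. If it fires, apply about −12 V in 0.5–2 ms pulses at 50 Hz for a second. Note the coordinates, leave at least 200 µm between sites, and perfuse in four to seven days.

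How many mice? Expect about one penetration in six to label a cell, and assume seven in ten of those are usable. Twenty-one divided by the product of ten, one sixth and 0.7 is eighteen, plus pilots.

This advice on solutions comes from just one laboratory, so check two or three brains against your map and revise both rates. Clusters mean you should lower the voltage. Blank sections after good contacts mean you should check the solution and plasmid first.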